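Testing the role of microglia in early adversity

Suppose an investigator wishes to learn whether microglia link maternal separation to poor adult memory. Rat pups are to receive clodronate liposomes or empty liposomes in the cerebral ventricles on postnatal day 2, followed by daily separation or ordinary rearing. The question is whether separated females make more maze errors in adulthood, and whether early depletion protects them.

This comparison lacks an inert baseline. Empty liposomes delivered on day 2 reduce the proportion of amoeboid microglia in frontal cortex by the next day, an effect not detected after delivery on day 10. It is possible, though not demonstrated, that the vehicle or the injection procedure helps produce the very deficit that clodronate prevents. Include saline and no-injection groups in both rearing conditions. Comparing the separation effect between liposomes and saline tests the vehicle, while comparing it between saline and no injection tests the procedure. Assign the deficit to stress alone only when it appears without any injection.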